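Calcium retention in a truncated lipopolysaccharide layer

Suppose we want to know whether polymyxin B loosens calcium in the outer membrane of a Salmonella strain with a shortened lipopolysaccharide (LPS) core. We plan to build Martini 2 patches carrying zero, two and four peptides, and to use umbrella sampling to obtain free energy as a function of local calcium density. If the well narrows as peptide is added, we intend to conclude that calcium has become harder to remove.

That conclusion requires the patches to be in the same physical state at the same calcium density. In Martini 2 Ra-LPS/POPE membranes, withdrawing calcium freezes nearby ions, core sugars and water, and colistin makes this happen at milder depletion. A shortened core with polymyxin B may behave differently, so it needs checking. Histogram overlap and convergence tests will not do the job, because neither asks whether the patch is still mobile.

1. Express density as ξ = N/(πr²), where N is a smoothly switched count of calcium ions in a cylinder of radius r = 1.2 nm spanning the membrane.

2. For each lipid A phosphate, calculate the positional fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and average over phosphates. Plot this against ξ for every window at all three loadings, with the unbiased, peptide-free patch as the baseline. This plot matters most, since it shows which windows can be compared.

3. Map water density in the headgroup region for the windows to be fitted and any others with low RMSF. Average over equal intervals, such as the final microsecond. Frozen beads leave sharp spots.

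4. Near each minimum, fit F = k(ξ − ξ₀)² + c to obtain the stiffness k and the preferred density ξ₀.

5. When all fitted windows retain baseline mobility, compare the stiffnesses as usual within the model. Otherwise, report the comparison as confounded and try refitting over densities at which all three patches stay mobile. Such a range may not exist, and using it may leave the answer unchanged.

The direction of the effect also needs independent support. For Ra-LPS/POPE, colistin roughly doubles the Martini 2 stiffness, probably through freezing, whereas one colistin slightly softens the atomistic CHARMM36 profile. Those models differ in both resolution and parameters, and their disagreement does not identify the correct one. Withhold any claim about calcium retention in Salmonella until a second force field confirms the direction.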